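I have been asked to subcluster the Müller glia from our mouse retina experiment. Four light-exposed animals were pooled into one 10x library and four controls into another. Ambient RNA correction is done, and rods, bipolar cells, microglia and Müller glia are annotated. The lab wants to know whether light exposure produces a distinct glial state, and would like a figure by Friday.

The natural first move is to subset the glia, drop mitochondrial, ribosomal, sex and dissociation genes, and run PCA. That leaves in Cmss1 and Cdk8. They look like ordinary protein-coding genes, but they can rise throughout one library, even after ambient correction. Here that could pass for a light-induced state. Both go on my exclusion list, beside Gm42418 and Malat1.

My libraries may have other such genes, so I need the whole retina first. I will compare the two libraries within each annotated type and flag genes with an absolute log2 fold change above 1 in the same direction everywhere. A few unrelated genes rising in rods and microglia alike suggest an artifact. A coherent interferon response could be real, and stays.

Then I will take the suspects out of the variable features before scaling and PCA, keeping their counts, and cluster both ways. A real glial state should survive with sensible markers. The evidence for these particular genes is only observational, and I would need replicate libraries to attribute any state firmly to light.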